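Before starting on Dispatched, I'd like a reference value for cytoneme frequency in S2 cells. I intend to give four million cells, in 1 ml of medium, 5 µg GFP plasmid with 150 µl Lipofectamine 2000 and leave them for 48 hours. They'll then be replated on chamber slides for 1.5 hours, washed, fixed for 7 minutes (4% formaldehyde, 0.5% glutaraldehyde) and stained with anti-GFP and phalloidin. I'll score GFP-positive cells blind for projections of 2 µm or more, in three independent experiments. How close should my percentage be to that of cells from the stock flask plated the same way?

Let's imagine that we get three tidy, blinded replicates and the reference value still turns out wrong. Where could that happen? Every replicate has had the same transfection, so anything it does to the cells will simply reproduce. We should therefore look at the dose.

A usual mix has roughly 2 to 3 µl of Lipofectamine 2000 per µg of DNA, or 10 to 15 µl for our 5 µg. We have 150 µl in about 1 ml, at least ten times that, with no medium change described for 48 hours. Most of that cationic lipid has no DNA to neutralise it and is free to attack membranes. Serum and the high cell number will absorb some, but probably not enough. At a normal dose we might expect a modest disturbance, whereas here we should expect substantial injury and death.

Would we notice? Replating and washing discard the dead and poorly attached cells, and we then score only survivors expressing GFP, so the slide could look respectable. Yet cytonemes depend on healthy membrane and actin dynamics, and 1.5 hours gives little time to recover. Injured cells should extend fewer of them, while retracting cells can leave fibres that pass our 2 µm threshold. The glutaraldehyde fix would preserve both.

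So we shouldn't expect the percentages to agree. The transfected value will most likely be lower, by an amount we can't predict, and there may be few healthy cells to score. Let's check whether 150 µl was meant to be 15 µl, titrate around 5 to 15 µl, and measure viability before washing. We should then plate untreated, lipid-only and GFP-transfected cells side by side, scoring all three by phalloidin because stock cells have no GFP. Once they agree, we have a reference for Dispatched.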